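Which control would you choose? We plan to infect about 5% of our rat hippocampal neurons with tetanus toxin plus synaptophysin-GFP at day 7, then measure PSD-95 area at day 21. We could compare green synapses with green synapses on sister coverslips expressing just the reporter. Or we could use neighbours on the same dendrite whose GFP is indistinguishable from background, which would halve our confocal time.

Best answer: Your second option lets a detection threshold decide which terminals are unaffected, with nothing to verify the decision. A rule tuned to clear positives loses the less obvious ones, and does further harm if these are then counted as negatives. Bacterial genomics has an example: a strict setting in the variant caller Clair3 drops some real mutations that, for unknown reasons, it labels as mixed, so distinct isolates can look more alike.

Your dropped calls would be terminals with enough toxin to stop release but too little GFP to see. If they made up a fraction f of the controls, you would observe roughly (1 − f) times the true difference, and might dismiss a real effect.

So use the sister coverslips. The toxin works catalytically, and many terminals at background fluorescence can have lost VAMP2, however strictly you define background. How many will depend on your cultures. Infect both sets on the same day, equally sparsely, and measure only synapses clearly contacted by a green terminal, on cells without GFP of their own. Check that network activity is comparable, then analyse with coverslip as the unit and preparation as a block.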